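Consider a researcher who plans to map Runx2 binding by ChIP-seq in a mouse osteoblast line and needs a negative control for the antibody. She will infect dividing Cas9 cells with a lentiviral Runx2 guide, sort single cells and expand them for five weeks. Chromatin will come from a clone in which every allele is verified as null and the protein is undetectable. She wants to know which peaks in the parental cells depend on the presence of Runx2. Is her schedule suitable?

It is. Long culture becomes a concern when a mixed pool of dividing, guide-positive cells is used to discover which genes a factor regulates. In such a pool, an expression signature can be clear three to five days after infection and absent from the seventh day. Gata3 behaves this way in mouse Hoxb8-FL progenitors. Findings differ among laboratories, so anyone profiling a pool should start at day 4 and compare it with a later harvest before adopting the later one.

The material here, however, is a verified null clone, and its only job is to supply chromatin without Runx2. It contains no functional cells that could take over the culture, and any adjustment in the expression of other genes would leave the antibody's intended target missing. A day 4 pool would make a worse control, since cells that still made Runx2 would contribute real peaks.

The researcher should take the full five weeks, complete the genotyping and protein test, and process the null and parental chromatin side by side.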